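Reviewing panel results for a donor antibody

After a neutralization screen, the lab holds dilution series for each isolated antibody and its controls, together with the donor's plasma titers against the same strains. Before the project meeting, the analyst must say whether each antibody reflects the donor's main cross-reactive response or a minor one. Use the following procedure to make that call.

1. Look at the curves first. Those flattening below 50% lack an IC50 at any dose, so IC50 coverage can demote the right antibody.
2. Where several flatten near or below halfway, read sensitivity and potency panel-wide at 20% absolute inhibition (IC20). This captures partial activity, provided it is repeatable and dose-dependent.
3. Verify this provisional cutoff. Irrelevant IgG must stay negative and weak antibodies narrow. Raise it if noise crosses it.
4. Rank-correlate IC20 with plasma ID50, tying resistant strains last. A common specificity predicts a strong inverse relationship and largely the same sensitive strains.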